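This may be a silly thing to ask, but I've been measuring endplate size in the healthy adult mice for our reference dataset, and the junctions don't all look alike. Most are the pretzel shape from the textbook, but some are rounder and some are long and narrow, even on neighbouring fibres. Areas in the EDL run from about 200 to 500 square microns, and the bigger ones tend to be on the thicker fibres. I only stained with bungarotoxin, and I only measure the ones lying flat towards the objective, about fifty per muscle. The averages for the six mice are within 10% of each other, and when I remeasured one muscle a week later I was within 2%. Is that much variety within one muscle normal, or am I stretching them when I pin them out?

That much variety is normal, and nothing you describe suggests stretching. Healthy adult mouse junctions range from compact and round to long and narrow, even on neighbouring fibres, and 200 to 500 square microns is a reasonable spread for EDL. Larger fibres generally have larger endplates, so that trend is expected too.

Overstretching would tend to elongate junctions in the same direction across a whole region, rather than leave round ones beside narrow ones. Your agreement between mice also suggests consistent preparation, and 2% on remeasurement is good repeatability. Bungarotoxin alone is fine for endplate size, and fifty face-on junctions per muscle is plenty.

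Carry on as you are, pinning at about resting length and keeping the same thresholding method. For the reference dataset, treat each mouse as one replicate, but show the distribution of individual areas too, so later users can see the normal range. Record age, sex, strain and whether area means the stained receptors alone or the whole outline, since those affect comparisons.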